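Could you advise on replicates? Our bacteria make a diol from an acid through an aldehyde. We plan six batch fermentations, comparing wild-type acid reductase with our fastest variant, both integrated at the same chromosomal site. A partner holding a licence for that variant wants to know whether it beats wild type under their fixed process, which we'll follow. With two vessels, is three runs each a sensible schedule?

Plasmid loss is the usual worry, but your genes are integrated.

What caught my eye was the choice of maximum speed, since output can decline once a step is overdriven. Ketone labelling in natural organic matter, for instance, falls at large reagent excess, and nobody knows why. A fast reductase can probably overload cells with aldehyde, letting a slow variant with ordinary flask titer win in the fermenter. A search for the best enzyme should therefore span a range of activities.

Your partner, however, is asking about one specified enzyme. If overload lowers its titer, that is part of the correct answer, and no slow variant could change it. Go ahead with three paired runs, using independent inocula and alternating vessels, and report the mean titer difference with its confidence interval.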